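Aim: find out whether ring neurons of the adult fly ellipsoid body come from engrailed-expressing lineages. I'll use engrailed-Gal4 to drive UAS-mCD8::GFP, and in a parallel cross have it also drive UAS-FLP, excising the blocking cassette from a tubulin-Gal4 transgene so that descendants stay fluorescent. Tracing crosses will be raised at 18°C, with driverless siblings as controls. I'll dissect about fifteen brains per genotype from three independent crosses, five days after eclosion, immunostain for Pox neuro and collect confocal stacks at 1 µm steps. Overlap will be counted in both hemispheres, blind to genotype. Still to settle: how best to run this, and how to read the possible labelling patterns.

Direct GFP reports current or recent engrailed-Gal4 activity, whereas FLP excision is permanent and inherited, so it also records earlier activity. Recombination may be incomplete at 18°C, but that would underlabel the lineage, and thirty hemispheres give many chances to see it.

Stain and image all genotypes together with identical settings. Identify ring neurons by their Pox neuro-positive cell bodies and follow GFP fibres through the bulb into the ellipsoid body. Score overlap in individual optical sections, summarise per brain, and use known engrailed clusters as internal positive controls.

Reproducible labelling in traced brains alone, with negative driverless siblings, supports an origin in engrailed-expressing lineages that later switched the driver off. Labelling in both crosses indicates adult expression, which leaves ancestry unresolved. Partial labelling is compatible with incomplete excision, so treat the fraction as a minimum. Comparable labelling in driverless siblings indicates leak. No ring labelling in either cross, despite well-labelled engrailed clusters, argues against this origin, although very brief expression could escape recording.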